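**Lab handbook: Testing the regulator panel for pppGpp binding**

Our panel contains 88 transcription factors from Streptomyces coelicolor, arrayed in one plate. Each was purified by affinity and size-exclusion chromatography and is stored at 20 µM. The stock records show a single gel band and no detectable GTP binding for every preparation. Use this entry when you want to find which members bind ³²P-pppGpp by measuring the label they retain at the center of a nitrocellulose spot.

Any protein in a sample that captures the probe contributes to the central spot. In crude lysates, GTP-binding proteins do so and can mask selective pppGpp binders, which is why lysate libraries get complete passes with and without 100 µM unlabeled GTP. This panel is purified and does not bind GTP, so that background is absent and the standard workflow applies.

1. Screen the plate without competitor, because GTP has nothing to suppress here. Include buffer and a known binder to establish the baseline and show that the probe works.
2. Combine 10 µL protein with 10 µL of roughly 0.2 nM probe in binding buffer. Allow 10 minutes at room temperature for binding, then spot 2 µL.
3. Calculate (inner signal − inner area × outer-ring signal per area)/total signal. The subtraction removes free probe lying within the center.
4. Repeat wells that stand clearly above the baseline, since spotting faults can mimic binding.
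5. Run binding curves and unlabeled competitors on the confirmed positives only. This establishes affinity and specificity while conserving the other stocks.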